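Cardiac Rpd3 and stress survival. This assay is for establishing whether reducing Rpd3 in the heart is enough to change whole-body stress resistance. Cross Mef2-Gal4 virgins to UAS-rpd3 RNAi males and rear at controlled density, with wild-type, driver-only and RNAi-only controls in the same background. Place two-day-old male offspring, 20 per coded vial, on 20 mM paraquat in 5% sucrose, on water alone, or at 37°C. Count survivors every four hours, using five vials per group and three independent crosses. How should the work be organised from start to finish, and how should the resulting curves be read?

A survival count registers failure of the whole fly, whichever tissue is responsible, so any cardiac attribution rests on the driver. Mef2-Gal4 is active in skeletal and visceral muscle as well as heart, from development onwards, and in some neurons. These tissues vastly outweigh the heart and influence energy stores, feeding and therefore paraquat intake. If cardiac Rpd3 did nothing, knockdown elsewhere could still shift all three curves away from every control, since none of those controls separates tissues.

Timing is a smaller concern. Four-hour counts suit paraquat and starvation, which typically kill over a day or more, but 37°C can kill most flies within a few hours and hide a difference between counts.

The work should therefore begin with a cardiac driver such as tinCΔ4-Gal4, ideally confirmed with Hand-Gal4 and a second RNAi line. Expression should be checked with a reporter, and knockdown in dissected hearts. The three crosses, matched controls, controlled density and coded vials can then proceed as planned, with recovery from anaesthesia before exposure, moist filters, and heat counts roughly every 30 minutes. Each stress should be analysed separately, accounting for vial and cross. A shift from both parental controls with the cardiac drivers would support sufficiency of cardiac knockdown, for that stress and including developmental effects. A shift with Mef2-Gal4 alone shows only that knockdown somewhere in its broad, mainly muscular domain alters survival, and cannot establish that the heart is enough.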